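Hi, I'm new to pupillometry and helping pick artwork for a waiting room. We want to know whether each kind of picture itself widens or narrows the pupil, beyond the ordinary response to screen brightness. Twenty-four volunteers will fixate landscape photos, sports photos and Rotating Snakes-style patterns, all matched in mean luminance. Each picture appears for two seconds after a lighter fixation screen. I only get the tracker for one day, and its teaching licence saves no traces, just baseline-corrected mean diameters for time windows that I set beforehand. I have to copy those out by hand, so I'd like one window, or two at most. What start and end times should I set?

Averaging over a whole presentation works when the pupil moves mainly in one direction, as it does during mental effort in front of an unchanging screen. Our pictures are less simple. The drop from the lighter fixation screen encourages slow widening, but the sudden appearance of contrast, colour and detail can cause a brief constriction even without extra light. Interest or apparent motion may then add dilation. One mean could cancel these phases, and without traces we could never separate them.

The pupil takes about a quarter of a second to respond, so we gain little from the very beginning. Constriction to a pattern is usually deepest somewhere between half a second and a second, while dilation builds later and should be clearest just before the picture ends. Timing varies among people, but half-second windows should tolerate that across twenty-four volunteers, and a gap between them leaves out the changeover.

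We also need something to represent brightness alone. Matching mean luminance makes the categories comparable, and baseline correction removes starting size, but neither removes the shared response to the screen getting darker. A plain grey image at the pictures' luminance would measure it. Local bright and dark patches can still matter, although steady fixation limits differences from looking around, and for choosing artwork those patches are reasonably part of the picture. We just could not interpret widening as liking.

Let's set two windows, 0.5 to 1.0 seconds and 1.5 to 2.0 seconds after picture onset. We should intermix plain grey trials with the same mean luminance, duration and preceding fixation screen, then subtract each volunteer's grey value from each category within each window. Negative means narrowing and positive means widening. I'm fairly confident these times will separate the phases, though not every category need show both.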